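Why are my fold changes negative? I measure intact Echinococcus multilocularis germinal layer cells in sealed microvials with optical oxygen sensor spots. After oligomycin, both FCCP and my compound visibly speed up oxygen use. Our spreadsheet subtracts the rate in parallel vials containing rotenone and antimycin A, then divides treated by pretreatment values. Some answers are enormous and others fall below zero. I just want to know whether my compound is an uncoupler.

Use each vial's own rate just before dosing as the reference, and calculate (after − before) / before without the inhibitor subtraction. These cells can keep respiring through rotenone and antimycin A even though FCCP stimulates them, so your spreadsheet is probably dividing by almost zero. That remaining consumption cannot be assumed to be non-mitochondrial.

Evidence for this insensitivity is thin, so compare inhibitor and vehicle vials and test your stocks on mammalian cells. A rise beyond the solvent control, together with loss of membrane potential measured by TMRE, supports uncoupling.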